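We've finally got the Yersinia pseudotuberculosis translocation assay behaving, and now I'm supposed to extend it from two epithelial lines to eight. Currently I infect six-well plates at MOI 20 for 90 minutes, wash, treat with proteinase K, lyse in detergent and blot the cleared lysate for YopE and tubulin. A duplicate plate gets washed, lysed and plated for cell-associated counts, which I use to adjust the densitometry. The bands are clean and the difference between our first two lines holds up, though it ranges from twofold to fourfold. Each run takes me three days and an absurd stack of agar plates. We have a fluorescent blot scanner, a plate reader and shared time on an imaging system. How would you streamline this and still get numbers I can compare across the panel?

I'd keep the blot, shrink it to 12-well plates and replace most of the plating. For eight lines, that's probably quicker than validating a new assay.

1. Keep MOI 20 and 90 minutes. Seed for equal confluence, count a spare well of each line, and lyse in about 75 to 100 µL.

2. Run all eight lines from one bacterial culture, with one of your original lines as the reference each day. Standardize the starting OD and temperature shift, and spin the bacteria on at about 200 g for 5 minutes.

3. Replace routine plating with imaging of a parallel washed, fixed plate. Stain bacteria in one color before permeabilizing and another after, then count external and internal bacteria in about 150 cells per line. Proteinase K spares YopE from internalized bacteria, and CFU pool both populations, so your adjustment can't correct for differences in uptake. Where you still need CFU, use 10 µL spots of serial dilutions, made with a multichannel pipette. One square plate holds several samples.

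4. Freeze the cleared lysates and blot in batches. Scan YopE in the 800 channel and normalize to total protein, since tubulin may vary across eight lines. Include a pooled reference on each gel and check linearity once.

5. Validate each line once with a yopB mutant and a bacterial cytoplasmic marker. Uptake will vary between lines, so use a lysis that leaves bacteria intact, such as digitonin. That won't exclude any YopE they secrete from within.

6. Collect three or four independent runs and analyze log values with day as a block. Report YopE alongside both bacterial counts, and plot it against internal bacteria per cell. Uptake may contribute little with your strain, but if YopE follows it, report cell-associated YopE rather than ranking translocation. Your twofold to fourfold spread suggests you'll resolve broad groups better than close neighbors.

If you expect many more lines or conditions, a YopE beta-lactamase reporter with CCF4-AM in 96-well plates gives same-day results on the imager, or on a plate reader with suitable filters. Dye loading and efflux differ between lines and the signal saturates, so use probenecid, a short time course and per-line negative controls, then confirm the extremes by blot.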